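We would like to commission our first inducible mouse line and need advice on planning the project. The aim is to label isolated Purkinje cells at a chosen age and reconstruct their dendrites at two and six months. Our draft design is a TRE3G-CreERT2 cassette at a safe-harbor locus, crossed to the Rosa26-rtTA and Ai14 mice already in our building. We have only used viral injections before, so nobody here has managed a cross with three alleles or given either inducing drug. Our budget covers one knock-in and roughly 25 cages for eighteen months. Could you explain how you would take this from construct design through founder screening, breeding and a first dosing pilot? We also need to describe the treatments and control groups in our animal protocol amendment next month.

I wouldn't commission this design. Nothing in it targets Purkinje cells, and CreERT2 already provides timing without dox. TRE cassettes left idle through development can also become hard to induce, probably through silencing, even at a safe harbor. You might need dox from around embryonic day 3, and would have to compare early and late starts to find out for Purkinje cells. Use a Purkinje-specific CreERT2 with Ai14, which needs two alleles and one drug.

Look for an existing Pcp2-CreERT2 line first. If none is obtainable, I'd proceed as follows:

- In months 1 to 6, have a core insert P2A-CreERT2 just before the Pcp2 stop codon on C57BL/6J. Screen founders across both junctions, sequence the insert and check copy number.
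- In months 6 to 9, backcross two or three founders and repeat those checks in their offspring, because founders are often mosaic.
- In months 9 to 11, cross carriers to Ai14 homozygotes, making half the pups usable. Run the pilot with single IP tamoxifen doses of 1, 5 and 25 mg/kg in corn oil at P21 or your chosen age, plus oil alone. Use three or four mice per group and examine them two weeks later.
- By month 12, have the main cohort born so it reaches six months in time. Use the dose giving nonoverlapping arbors, and collect littermates at both ages. Sagittal sections of 100 to 200 µm preserve most of each planar arbor.

Allow about eight cages for breeding and the rest for the pilot and aging. The schedule is tight, so an imported line would help considerably.

In the amendment, request a tamoxifen range up to 100 mg/kg for up to five days, with weight monitoring, humane endpoints, hazardous bedding handling and terminal perfusion. Include both sexes, about five or six mice per age, surplus genotypes, a few Cre-negative controls and oil-only double carriers at both ages. Those last controls matter most, because Ai14 can recombine without tamoxifen and leak accumulates.

Since you already inject viruses, also include dilute Cre AAV with a bright Cre-dependent reporter AAV. Try that first, as it may make the knock-in unnecessary.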